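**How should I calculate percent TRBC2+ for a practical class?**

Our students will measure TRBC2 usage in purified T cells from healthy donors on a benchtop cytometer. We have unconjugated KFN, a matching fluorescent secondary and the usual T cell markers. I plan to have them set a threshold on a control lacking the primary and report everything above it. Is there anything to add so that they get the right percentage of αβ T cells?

**Best answer**

Add JOVI.1, an anti-TRBC1 antibody, to the same tube. Your control shows background but can't tell students how many real positives lie within it.

With indirect staining, expect JX1.1 to call almost two-thirds of healthy T cells TRBC2+, SAM.2 fewer, and KFN the fewest. The evidence is thin and labs disagree, so try yours on several donors before class.

Check that JOVI.1 isn't dimmed by the cocktail and that secondaries don't cross-react. Gate live CD3+TCRγδ− singlets and plot the two chains. Almost everything should land in two separate single-positive clouds. If TRBC1 looks sharp but the double-negative corner is crowded, compare reagents. JX1.1 leaves just a few percent unassigned. Directly conjugated KFNM, a KFN variant, can also separate well, though whether conjugation is the reason is unknown.

Have students divide by all αβ cells, as using only single positives leaves bias. If nothing validates, your healthy cells permit an inferred value from the TRBC1-negative fraction, given two clean peaks. Otherwise, teach the class with the pair that separates best.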